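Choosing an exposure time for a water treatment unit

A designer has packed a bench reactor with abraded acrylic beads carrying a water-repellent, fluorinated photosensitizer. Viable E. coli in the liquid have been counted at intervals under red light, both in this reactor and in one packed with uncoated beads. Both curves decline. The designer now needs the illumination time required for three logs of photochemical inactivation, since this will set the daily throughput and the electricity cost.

The required time depends on which background is deducted. Bacteria may adhere readily to abraded acrylic yet hardly at all once it carries a fluorinated layer. Deducting the uncoated curve then makes killing look too slow. If that wrongly halves the rate, the calculated time and lamp energy both double.

Obtain lit and dark curves for each packing, at least in triplicate and under otherwise matched conditions. Plot log10(initial count / current count) against time and fit each slope, k. Assuming independent losses:

k(photo) = [k(coated, lit) − k(coated, dark)] − [k(uncoated, lit) − k(uncoated, dark)]

The exposure needed is 3 / k(photo), provided the plot stays linear over that range. When the coated dark curve is flat and the uncoated curves coincide, use the full coated, lit slope.

Reduced adhesion has been little tested, and fouling may alter it, so repeat the dark measurement on used beads. Where dark loss is substantial, plate attached cells too and compare total survivors. Retain the bench channel width and mixing when scaling up, because transport to the surface can limit killing.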